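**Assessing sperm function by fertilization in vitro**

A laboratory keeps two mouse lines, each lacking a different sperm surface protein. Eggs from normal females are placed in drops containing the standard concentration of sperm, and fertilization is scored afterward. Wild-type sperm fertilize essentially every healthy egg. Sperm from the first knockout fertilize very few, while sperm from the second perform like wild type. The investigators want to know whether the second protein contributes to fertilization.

The answer requires a comparison at a sperm concentration where wild type just begins to fail. Routine protocols supply sperm in excess, so a sample with a modest defect may still contain enough capable cells to fertilize every egg. Repeating the assay reproduces this ceiling. The first knockout offers no reassurance either, because a severe defect can show through an excess that conceals a mild one.

Begin by diluting wild-type sperm in roughly threefold steps, holding drop volume and incubation conditions constant, until some healthy eggs remain unfertilized. This step matters most. A concentration counts as low only when the outcome shows it to be limiting.

Next, test all genotypes together at a concentration giving about 90–95% of the wild-type maximum and at one about threefold higher. This target is a starting guide with little direct support for any particular mouse line, so confirm it with your own dilution series.

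Count each suspension before use. Near the threshold, a small shortfall of sperm can imitate a genetic defect. Random sampling is a lesser concern: for a mean of m cells per drop, the Poisson coefficient of variation is 1/√m, or only about 3% for 1,000 sperm.

Score at several times and continue past the usual endpoint, since fertilization may come later with fewer sperm. Report both timing and the final fraction fertilized. At each concentration, compare knockouts with concurrent wild type, treating males as the independent replicates. Ideally, confirm that restoring the gene removes any defect.

A deficit at both concentrations suggests a larger contribution, and a deficit only at the lower one suggests a smaller contribution. With the standard concentration alone, report only that no difference was detected at that concentration. Further dilution is unlikely to help if wild type already leaves many healthy eggs unfertilized, and results in a dish do not establish a role in natural mating.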